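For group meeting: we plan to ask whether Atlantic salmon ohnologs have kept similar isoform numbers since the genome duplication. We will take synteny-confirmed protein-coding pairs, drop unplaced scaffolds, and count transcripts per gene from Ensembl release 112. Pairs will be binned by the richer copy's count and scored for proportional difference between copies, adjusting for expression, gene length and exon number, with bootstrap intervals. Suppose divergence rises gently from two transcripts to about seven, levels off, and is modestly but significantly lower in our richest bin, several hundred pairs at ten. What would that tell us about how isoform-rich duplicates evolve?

We could read that dip as selection keeping both copies complex in the most isoform-rich genes, but first we should ask what the counts can do unaided. Taking the difference over the richer count, a pair in the two bin can score only zero or a half, whereas at seven it can reach six sevenths. A gentle rise that flattens is therefore much what arithmetic predicts. That widening range cannot produce a fall at ten, though.

Might rich genes simply be long, highly expressed and better sampled in both copies? Our adjustments should absorb much of that, and the remainder ought to vary smoothly across bins. Sampling noise is also a weak explanation, since several hundred pairs should fix the mean to within a percentage point or two.

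The size of that bin is itself the odd thing. Transcript counts normally trail off in a long tail. If we have 300 pairs at ten, then even halving at each step should leave 150 at eleven, 75 at twelve and about 300 above ten altogether. Yet ten is our richest bin, and nothing in our plan pools higher values. That strongly suggests the annotation keeps at most ten transcript models per gene. Under such a limit, a pair with twenty and ten isoforms is recorded as identical, and one with sixteen and eight drops from 50% divergence to 20%. Every truncated pair lands in the last bin, exactly where we see the dip. Our covariates cannot restore discarded transcripts, and bootstrapping would only put a tight interval around the bias.

We would therefore read the downturn as a probable annotation ceiling, giving no evidence that isoform-rich duplicates are more conserved. We are fairly sure of this, although the limit is still an inference. Before the meeting, we'll plot transcript counts for all salmon protein-coding genes in release 112. If they stop abruptly at ten, we'll label that bin as censored and leave it out of the evolutionary interpretation.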